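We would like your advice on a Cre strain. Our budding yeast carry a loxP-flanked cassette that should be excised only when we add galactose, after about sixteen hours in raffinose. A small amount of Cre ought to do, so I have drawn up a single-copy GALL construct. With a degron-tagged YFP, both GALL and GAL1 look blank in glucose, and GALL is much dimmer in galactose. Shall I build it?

Build it with single-copy, full-length GAL1 instead. Although GALL gives only about 2% of GAL1's induced output, it is leakier in raffinose, probably because it lacks one of the two adjacent Gal4 sites required for complete Gal80 inhibition. Glucose and the degron both hide this. Repeat the comparison in raffinose with stable single-copy YFP, subtract reporter-free cells, and divide by similarly corrected, fully induced GAL1. If Cre output is excessive, shorten the pulse. Fluorescence can miss rare excisions, so also score cassette loss before induction and in an uninduced endpoint culture.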